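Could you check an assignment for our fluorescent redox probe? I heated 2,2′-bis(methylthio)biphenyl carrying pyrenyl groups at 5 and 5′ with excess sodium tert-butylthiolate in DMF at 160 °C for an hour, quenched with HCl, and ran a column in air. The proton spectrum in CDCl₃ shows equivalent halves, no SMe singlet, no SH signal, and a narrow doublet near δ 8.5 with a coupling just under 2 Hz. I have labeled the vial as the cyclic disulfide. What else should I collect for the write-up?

That narrow doublet is suspiciously far downfield. Its coupling fits the protons ortho to the central biaryl bond, and its shift suggests the bay protons of a planar dibenzothiophene. A twisted disulfide should resonate further upfield. Your conditions can expel one sulfur and close that ring, giving the same symmetry and the same absence of SMe and SH signals.

Count the sulfurs first, using high-resolution mass spectrometry with soft ionization. Relative to the starting mass, a loss of 62.019 indicates the dibenzothiophene, 30.047 the disulfide, and 28.031 the dithiol. Add sulfur analysis if fragmentation could explain a missing sulfur.

Pyrenyl groups also move nearby signals, so assign the doublet by two-dimensional NMR and compare it only with similarly substituted compounds. Then treat a little product with borohydride. A disulfide should reduce reversibly to thiol, whereas a dibenzothiophene should survive.

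Evidence for this closure is narrow, so let your measurements decide the label. If only one sulfur remains, try a shorter or cooler reaction and monitor it by mass.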